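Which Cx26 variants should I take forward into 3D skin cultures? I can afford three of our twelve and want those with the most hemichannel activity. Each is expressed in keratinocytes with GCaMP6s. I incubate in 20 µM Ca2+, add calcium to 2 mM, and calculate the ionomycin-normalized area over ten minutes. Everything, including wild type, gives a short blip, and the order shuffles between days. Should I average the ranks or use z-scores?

Best answer: Neither will help much yet, because even wild type is missing its second phase. Keratinocyte areas depend largely on a slow wave after the blip, possibly from intracellular amplification. Your 20 µM incubation can remove it, squeezing the variants together. Rerun fresh wild-type cultures after 15 minutes at 60 µM and a few nearby levels, with and without blocker, since the cutoff is not established across lines. Pick the level that retains the wave and separates those controls best, even if it opens fewer channels. Then remeasure and rank all twelve.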